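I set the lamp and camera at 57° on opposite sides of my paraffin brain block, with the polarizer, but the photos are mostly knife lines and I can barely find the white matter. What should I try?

Your alignment is probably too exact. Equal angles on opposite sides send the lamp's mirror reflection straight into the lens, highlighting knife marks and likely swamping the light from the tissue.

Try these in order on the same face, with focus and white balance locked:

- Check that your 57° is measured from the perpendicular to the face, and that the polarizer passes the wax shine (s-polarized), which keeps buried tissue hidden. A circular polarizer must also have its front facing the block.
- Leave the camera and polarizer fixed, raise the lamp a few degrees and aim it down at the block. There is no established offset, so compare several. Clamp it where contrast is best without deeper tissue showing through, and accept some stripes. Identify white matter by anatomy, since gray and white can swap brightness.
- Keep the lamp broad and even, and switch off the room lights. Lighting along the knife lines also makes them less prominent.
- If particular lines persist and also score the sections, shift to fresh blade and take a few thin cuts.

If contrast is still poor, put the camera square to the face and the lamp at about 45°, with polarizing film on the lamp crossed against the lens filter, though this shows buried tissue too. Shoot RAW and compare the color channels, as one may separate gray and white matter better.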